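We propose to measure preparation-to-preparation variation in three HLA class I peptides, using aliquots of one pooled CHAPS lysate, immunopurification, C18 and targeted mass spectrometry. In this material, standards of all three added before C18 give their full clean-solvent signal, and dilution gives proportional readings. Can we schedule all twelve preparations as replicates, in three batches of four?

On review, this resembles assays in which an ingredient travels with the sample and disturbs detection, as a vaccine preservative lowers an antibody plate's signal, possibly by damaging its reagents. For that to matter, enough must arrive to change the response. In HLA work, C18 can carry over detergents and polymers that probably suppress ionization, while losing hydrophilic peptides. That is the reason for using hydrophilic interaction tips in discovery studies.

Your standards settle the question for these targets. They pass through the same cleanup in the same material, so appreciable loss or suppression would reduce their signal. Keep C18 and use all twelve preparations as replicates. Process each batch identically, randomise the injection order, and report variation within and between batches.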